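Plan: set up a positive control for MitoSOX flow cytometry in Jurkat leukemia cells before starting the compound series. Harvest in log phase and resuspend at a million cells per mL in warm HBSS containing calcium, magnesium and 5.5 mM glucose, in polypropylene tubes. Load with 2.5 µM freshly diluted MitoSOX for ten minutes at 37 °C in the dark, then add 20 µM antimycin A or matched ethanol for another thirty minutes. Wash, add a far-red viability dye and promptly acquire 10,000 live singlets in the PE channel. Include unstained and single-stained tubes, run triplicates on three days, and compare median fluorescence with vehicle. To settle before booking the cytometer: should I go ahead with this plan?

Forty minutes in buffer raises the question of whether the cells run short of anything. A million Jurkat cells consume very roughly a nanomole of oxygen per minute, against about 200 nanomoles dissolved in each milliliter, so oxygen should remain available for making superoxide. Antimycin will force them to rely on glycolysis, but they should use no more than a few tenths of a micromole of glucose from the 5.5 micromoles available. Starvation and extensive death are unlikely over that interval.

Antimycin at 20 µM far exceeds what is needed to saturate complex III, even allowing for losses to plastic. It also lowers the membrane potential that draws MitoSOX into mitochondria, which could weaken the signal if it were added first. Your ten-minute loading lets the probe enter while the potential is intact, and the oxidized product tends to stay in the cell by binding nucleic acids. Some may move to the nucleus, but the cytometer measures fluorescence from the whole cell.

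The probe itself could run out or overload the mitochondria. You supply 2.5 nanomoles per million cells, and only a small fraction needs to oxidize for a clear signal, so exhaustion is unlikely. Accumulation at this dose can disturb respiration somewhat, but exposure is short and matched in the vehicle tubes. The PE channel also collects oxidation products that are not specific to superoxide, which limits chemical interpretation without undermining a check that the assay responds. Dead cells can stain brightly, but your viability gate excludes them, and the single stains cover spillover.

None of these risks seems large enough to justify a change. I am fairly confident that antimycin will raise the median clearly above vehicle, so book the cytometer and go ahead as planned.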